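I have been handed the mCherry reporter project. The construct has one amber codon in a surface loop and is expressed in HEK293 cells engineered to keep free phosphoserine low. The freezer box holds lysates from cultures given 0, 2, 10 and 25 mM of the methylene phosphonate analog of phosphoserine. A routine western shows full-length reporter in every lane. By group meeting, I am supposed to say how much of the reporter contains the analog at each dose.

The zero-dose lane tells me that full-length protein cannot be my measure. I need Phos-tag SDS-PAGE, and the decision that matters most is when to switch off the power.

From the higher second pKa, I would be tempted to predict a band squeezed between serine and phosphoserine and to run for a long time. But the analog can be retarded much more than either, standing clear while those two still overlap. Waiting for them to part can blur the very band I want, and I would underreport every dose.

First I will express three mCherry standards in E. coli, with serine, phosphoserine or analog in the loop. The migration order has little testing behind it across proteins, so I want to see it for mine.

I will start with an 8% Phos-tag gel, 25 mA and about 100–120 minutes, then settle on the earliest stop that gives a compact, distinct analog band. Smearing will be my cue to reduce the time. I am content for the other two standards to run together, since a separate long gel can resolve them if anyone asks.

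Next I will load all four lysates alongside the standards and blot the resolving gel untrimmed. I will count the high band only if it matches the analog standard and is missing at 0 mM. For each dose, the incorporated fraction is upper / (upper + lower). Even at 25 mM, something around half would be unsurprising.

Finally, I will verify that these same samples collapse to one band without Phos-tag and request tandem mass spectrometry. The search must cover analog, phosphoserine, serine and glutamine, because dephosphorylation and amber misreading can both feed the lower band. I should also ask whether this line carries a mutant release factor, which would make glutamine readthrough more likely.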